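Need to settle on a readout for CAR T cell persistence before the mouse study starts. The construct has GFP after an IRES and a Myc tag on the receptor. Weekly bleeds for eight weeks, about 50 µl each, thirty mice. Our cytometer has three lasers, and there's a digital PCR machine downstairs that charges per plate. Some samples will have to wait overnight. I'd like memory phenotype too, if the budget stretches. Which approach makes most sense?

I'd use weekly flow cytometry, with surface Myc as the main readout and counting beads to give CAR T cells per µl. Myc detects the receptor itself, whereas GFP after an IRES can be dim and is best as a cross-check.

Stain a measured volume of EDTA blood for viability, CD45, CD3, CD8 and Myc, using Alexa Fluor 647 for the tag. Adding CD62L and CD45RA for human cells, or CD62L and CD44 for mouse, gives memory phenotype and should fit three lasers. Lyse without washing and add beads before acquisition. Set gates using untransduced cells, and only report subsets with at least 100 or so CAR events.

For overnight waits, stain that day, fix in 1% paraformaldehyde for 15 minutes, wash and refrigerate in the dark. Washing loses cells, so pilot this against fresh blood and process everything that way if counts differ.

Save digital PCR for terminal blood, spleen and marrow, batched to limit plate charges. It detects cells that have silenced the construct, and becomes the better weekly readout if counts fall below flow detection, but gives no phenotype.

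If money is tight across 240 bleeds, titrate the antibodies and run memory markers only at weeks two, four and eight.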